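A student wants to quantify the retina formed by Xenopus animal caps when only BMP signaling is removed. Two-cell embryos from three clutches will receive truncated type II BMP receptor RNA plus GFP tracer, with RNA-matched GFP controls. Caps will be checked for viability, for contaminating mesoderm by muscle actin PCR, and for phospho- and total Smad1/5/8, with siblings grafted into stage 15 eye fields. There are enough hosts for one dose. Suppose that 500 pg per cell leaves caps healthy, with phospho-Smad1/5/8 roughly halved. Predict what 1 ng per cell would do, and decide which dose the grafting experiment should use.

With phospho-Smad1/5/8 only halved and the caps healthy, doubling the RNA is tempting. More truncated receptor would probably lower the signal further, though not necessarily in proportion, since uneven RNA distribution can leave some cells weakly inhibited. The caps might well remain viable and form more retina.

Would that extra retina be attributable to BMP alone? The GFP controls match the injection and RNA load, but they do not put an excess of defective receptor into the membrane. A truncated type II receptor works by tying up ligands and partner receptors, and the BMP and Activin/Nodal branches share receptor components. As its abundance rises, weaker interactions matter more, so 1 ng carries a greater risk of suppressing Smad2/3 signaling as well.

Could the grafts register that difference? Activin/Nodal signaling favors mesendodermal fates and opposes anterior neural identity, so reducing it alongside BMP could increase retinal specification, although labs have reported mixed results on this. The higher dose might then give the more impressive result while answering a different question.

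None of the planned checks would expose this. Viability detects toxicity, and muscle actin detects contaminating or induced muscle, which should be absent whether Smad2 activity is normal or reduced. Phospho- and total Smad1/5/8 report only the intended branch. Three clutches would make the result reproducible without making it specific.

The lower dose has its own cost, since halving the signal tests partial BMP inhibition and may underestimate what complete removal would do. That limitation is measured and interpretable, however, whereas retina produced by inhibiting two pathways could not be apportioned afterward, and there are no hosts for a second attempt.

I expect 1 ng to deepen BMP inhibition with a real risk of also lowering phospho-Smad2, so use 500 pg per cell and describe the result as partial inhibition. Before committing hosts, blot the 500 pg and GFP cap lysates for phospho- and total Smad2. If the ratio is unchanged, graft; if it has fallen, step down to the highest dose that spares it.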